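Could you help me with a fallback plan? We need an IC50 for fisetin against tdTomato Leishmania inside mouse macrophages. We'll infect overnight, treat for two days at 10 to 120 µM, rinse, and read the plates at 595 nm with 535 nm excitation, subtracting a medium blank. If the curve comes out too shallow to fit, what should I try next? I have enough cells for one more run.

Before spending those cells, consider that your plan identifies its target by colour alone. Whenever something nearby shines in that colour too, the target gets credit for both and seems more plentiful than it is. Insect anatomists meet this with resilin, an elastic protein that glows blue. The surrounding cuticle also glows blue, so mapping by that colour tends to exaggerate the resilin, and they stain it instead.

In your wells, the second source would probably be fisetin associated with the macrophages. As parasites disappear at higher doses, background takes their place, so fisetin looks weaker than it is. Your medium blank contains none of that material.

Flavonol aglycones can mask even a red reporter, in fisetin's case from around 30 µM, and you can't rely on more rinsing or subtraction to rescue it. Use your last run for counting. Infect and treat chamber slides, fix them, stain with Diff-Quik, and examine 200–500 macrophages per culture under oil. Multiply percent infected by mean amastigotes per infected macrophage, calculate inhibition against vehicle, and fit that. Include some uninfected plate wells at every dose, and quote fluorescence only where those stay within vehicle variation after washing.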